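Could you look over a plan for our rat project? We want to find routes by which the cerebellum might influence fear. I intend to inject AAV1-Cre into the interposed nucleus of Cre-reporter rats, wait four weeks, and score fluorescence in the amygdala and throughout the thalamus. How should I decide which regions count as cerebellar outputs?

Most people would check for a tidy injection spot and accept everything labeled. In Ai14 mice, however, cerebellar AAV1-eGFP-Cre tends to infect some parabrachial neurons despite tidy spots, and very little Cre activates the reporter. Check for this in your rats by examining the entire ipsilateral parabrachial nucleus and its targets, including amygdala and reuniens. Fluorescent parabrachial cells alone won't prove leakage, since the cerebellum also projects there. Report established targets such as motor thalamus normally, but leave amygdala and reuniens unresolved until retrograde tracing confirms each proposed step.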